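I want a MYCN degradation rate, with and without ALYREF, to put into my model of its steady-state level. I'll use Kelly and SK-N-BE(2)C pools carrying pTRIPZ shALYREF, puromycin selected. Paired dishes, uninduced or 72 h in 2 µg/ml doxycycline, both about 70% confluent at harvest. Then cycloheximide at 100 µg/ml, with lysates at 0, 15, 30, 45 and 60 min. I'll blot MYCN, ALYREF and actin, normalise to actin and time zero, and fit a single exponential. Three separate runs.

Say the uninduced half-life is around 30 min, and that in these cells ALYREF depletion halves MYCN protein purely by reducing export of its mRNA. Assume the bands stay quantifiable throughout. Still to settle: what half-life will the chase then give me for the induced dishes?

Only the induced dishes get doxycycline, which at 2 µg/ml can dampen mitochondrial translation and slow growth a little. To distort the chase, though, it would have to appreciably change MYCN's phosphorylation-driven proteasomal turnover, which is unlikely at this routine dose in growing cells at matched confluence. Slower growth itself contributes almost nothing to a one-hour decay curve.

So expect about 30 min in the induced dishes too. Reduced export lowers synthesis, and normalising to time zero removes the twofold difference in starting level. The curves should overlap, with roughly 50% left at 30 min and 25% at 60. In the model, keep the degradation constant at about 0.023 per minute and halve the synthesis rate.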